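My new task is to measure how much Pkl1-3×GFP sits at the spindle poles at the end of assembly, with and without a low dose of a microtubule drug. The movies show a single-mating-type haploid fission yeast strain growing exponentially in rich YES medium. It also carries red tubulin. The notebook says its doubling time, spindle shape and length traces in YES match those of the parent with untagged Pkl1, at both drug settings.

This fusion would worry me in meiosis I, where it behaves like a partial loss of Pkl1 even though vegetative controls look clean. Mitosis on mating medium can show a milder defect too. These cells, however, are haploids dividing mitotically in YES, exactly the condition in which the strain already matches its parent. Filming zygotes would add nothing to this question.

I will go ahead with sum projections, subtract local background, integrate the pole signal at the end of assembly, and compare treated with untreated cells, reporting the result for rich-medium mitosis.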